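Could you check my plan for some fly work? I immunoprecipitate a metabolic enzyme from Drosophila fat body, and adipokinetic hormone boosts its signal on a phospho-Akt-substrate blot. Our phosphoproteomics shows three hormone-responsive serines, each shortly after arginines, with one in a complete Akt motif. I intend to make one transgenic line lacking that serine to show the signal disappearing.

Plan additional lines, because that one will probably keep the band. This antibody can recognize basic sites lacking the −5 arginine, so all three serines are candidates, and motif fit cannot rank their contributions. Make each single mutant and the triple, adding doubles as needed. Blot them with and without hormone, normalize to recovered enzyme, and divide each hormone-induced increase by the wild-type increase. Expect to need combined substitutions to reach background, and confirm that the combined mutant retains enzyme function. The precedent is narrow, so try the constructs in cultured cells first.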